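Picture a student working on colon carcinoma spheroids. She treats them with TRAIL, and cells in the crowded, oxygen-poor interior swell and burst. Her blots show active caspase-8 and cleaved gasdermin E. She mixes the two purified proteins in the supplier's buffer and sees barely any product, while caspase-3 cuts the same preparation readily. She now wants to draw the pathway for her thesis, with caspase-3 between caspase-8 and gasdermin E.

A cleavage rate belongs to the pH at which you measured it. Her buffer is near neutral, but oxygen-poor cells can acidify. At pH 6.5, caspase-8 cuts gasdermin E markedly better, and in acidified cells it appears to bypass caspase-3. The evidence is limited, so she should check. Have her repeat the digest at 7.4, 7.0 and 6.5, with and without enzyme, and measure pH inside those cells. Then have her knock down each caspase separately, because both cut at Asp270 and the fragment cannot tell you which one made it.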